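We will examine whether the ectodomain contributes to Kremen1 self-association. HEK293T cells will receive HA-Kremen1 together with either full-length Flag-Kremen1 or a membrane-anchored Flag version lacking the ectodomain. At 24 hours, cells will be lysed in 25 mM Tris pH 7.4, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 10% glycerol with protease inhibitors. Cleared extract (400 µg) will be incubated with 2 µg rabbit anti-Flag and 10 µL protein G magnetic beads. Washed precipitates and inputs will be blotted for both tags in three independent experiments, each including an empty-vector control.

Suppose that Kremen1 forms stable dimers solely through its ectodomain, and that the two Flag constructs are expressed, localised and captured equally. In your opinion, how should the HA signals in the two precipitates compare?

Let's draw what each bead can catch. Full-length Flag-Kremen1 can pair with HA-Kremen1 through the ectodomain, so capturing Flag brings HA along. Some molecules form HA–HA or Flag–Flag pairs, but co-expression should leave plenty of mixed dimers. The truncated construct has lost the only binding surface, so it has no specific way to recover HA.

Could HA come down anyway? We are overexpressing two membrane proteins, and they might share an undissolved membrane fragment or stick to the beads. To erase the difference, that background would have to rival the recovery of a stable dimer. With 1% Triton, 150 mM salt, a cleared extract and washed magnetic beads, that is unlikely. The empty-vector lane shows us bead sticking, while any carryover in shared membrane should affect both equally localised baits similarly. We might get a faint band in the deletion lane, but the contrast should survive.

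We should also ask whether the dimer survives lysis. Triton generally preserves stable contacts between folded ectodomains, and there is no reducing agent to disturb their disulfides. EDTA would matter if the interface needed a metal ion, but we have no particular reason to expect that.

So we expect a clear HA band with full-length Flag-Kremen1 and little or none with the ectodomain deletion, close to the empty-vector level. With comparable HA inputs and equal Flag capture, that difference would correctly show that self-association requires the ectodomain.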